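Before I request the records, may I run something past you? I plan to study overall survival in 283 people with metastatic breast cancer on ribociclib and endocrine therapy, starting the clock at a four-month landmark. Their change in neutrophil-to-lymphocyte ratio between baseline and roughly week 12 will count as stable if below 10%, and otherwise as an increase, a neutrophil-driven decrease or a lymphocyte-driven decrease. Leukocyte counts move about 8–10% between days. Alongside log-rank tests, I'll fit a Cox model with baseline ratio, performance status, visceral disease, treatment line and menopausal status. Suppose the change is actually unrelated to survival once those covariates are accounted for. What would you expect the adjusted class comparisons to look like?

The first thing I wonder about is the 10% boundary. If counts move by 8–10% between days, a ratio of two counts compared across two visits will wobble at least as much, so some patients will land in their class by chance. Could that particular line manufacture a survival difference? It would have to sort people by prognosis, and you have supposed that the change carries no prognostic information once the covariates are accounted for. Cutting it at 5%, 10% or 20% only regroups patients with the same expected adjusted hazard. Trying several cutoffs and keeping the best would inflate false positives, but yours is fixed before you see the records. The landmark also falls after the week 12 sample, so no class gets credit for the time survived while waiting to be classified.

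The cutoff does affect precision. Ribociclib commonly lowers neutrophils substantially, so I would expect the neutrophil-driven decrease class to be large and the others fairly small. As a rough illustration, comparing a class with 15 deaths against one with 80 gives a 95% interval of about 0.6 to 1.7 around a hazard ratio of 1. An estimate of 0.8 or 1.3 would be unremarkable.

The log-rank tests could still show some separation, because they are unadjusted. People who start with a high ratio tend to fall through regression to the mean, and may also have a worse prognosis. Your Cox model includes baseline ratio, which deals with that provided its form is reasonably modelled.

So I would expect adjusted hazard ratios scattered around 1 for all three classes against stable, with confidence intervals that usually include 1 and are widest for the smallest classes. The overall test of class should be nonsignificant, apart from the usual chance of about one in twenty.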